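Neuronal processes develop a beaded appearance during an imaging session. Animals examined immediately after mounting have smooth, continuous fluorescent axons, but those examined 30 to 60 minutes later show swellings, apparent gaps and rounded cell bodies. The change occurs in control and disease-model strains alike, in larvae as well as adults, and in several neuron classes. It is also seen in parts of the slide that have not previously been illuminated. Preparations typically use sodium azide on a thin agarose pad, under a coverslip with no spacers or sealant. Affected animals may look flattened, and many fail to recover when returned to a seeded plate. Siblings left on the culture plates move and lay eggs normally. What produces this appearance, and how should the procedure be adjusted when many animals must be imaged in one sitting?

This is mounting injury, most likely from the pad drying and the coverslip crushing the animals, compounded by prolonged azide exposure. Flattening points to compression, while azide depletes ATP and can itself bead axons. Damage in unilluminated areas argues against phototoxicity.

Mount only five to ten animals per slide and finish within 10 to 15 minutes, leaving the rest on food until needed. Cast thicker 2 to 5% agarose pads in M9, using two layers of tape as a guide, and keep them in a humid box. Support the coverslip with spacers or grease dots, and seal the edges with VALAP.

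Replace azide with 1 to 5 mM levamisole, or use the lowest effective azide dose, around 10 mM. For longer recordings, try 0.1 µm polystyrene beads on 10% agarose, checking for compression, or a microfluidic chip.

To separate the causes, compare azide and levamisole on both old and improved mounts at 0, 15, 30 and 60 minutes, then check recovery on plates. This also establishes your safe imaging window.

During long sessions, alternate genotypes, record the time since mounting, and exclude flattened animals by a rule set beforehand. Existing images taken late should not be scored as degeneration, especially if one strain was always imaged last.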